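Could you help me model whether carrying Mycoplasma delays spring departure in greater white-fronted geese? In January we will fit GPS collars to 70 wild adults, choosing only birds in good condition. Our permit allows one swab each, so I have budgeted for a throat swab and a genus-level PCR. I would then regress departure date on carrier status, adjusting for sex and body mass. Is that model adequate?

First change the swab to a cloacal one, because carrier status depends on it. Goose mycoplasmas favour the cloaca and reproductive tract, even in healthy wild birds. Throat swabs could miss about nine in ten detectable carriers, filling your comparison group with them, and adjusting for sex and mass cannot repair that. Rotate a synthetic swab gently against the lining, 1–2 cm inside the vent, run your PCR, and fit the model to those results. Evidence from live geese is thin, so seek permission to check both sites in a subset.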